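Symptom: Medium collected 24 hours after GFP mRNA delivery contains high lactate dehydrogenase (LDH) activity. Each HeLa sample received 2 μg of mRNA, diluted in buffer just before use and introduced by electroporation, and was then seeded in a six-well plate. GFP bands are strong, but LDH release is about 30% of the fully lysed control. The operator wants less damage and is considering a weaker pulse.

Reduce the voltage or pulse length in small steps, and keep diluting the mRNA just before use. A month of cold storage can soften toxicity when mRNA is complexed with a damaging dose of an amphipathic peptide such as WRAP5. These cells were electroporated, so there are no peptide particles to age, and the pulse is the likely cause.

Hold cell number and mRNA dose constant, and include unpulsed, pulse-only and fully lysed controls. Measure LDH and GFP at 24 hours, then choose the gentlest setting that provides adequate expression.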